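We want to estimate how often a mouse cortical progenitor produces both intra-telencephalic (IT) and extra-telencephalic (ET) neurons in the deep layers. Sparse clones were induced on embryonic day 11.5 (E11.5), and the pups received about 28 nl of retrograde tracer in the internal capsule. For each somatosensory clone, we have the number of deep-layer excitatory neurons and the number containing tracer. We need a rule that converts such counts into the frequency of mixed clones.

First label IT neurons directly in new pups, by saturating the corpus callosum with 0.5% fluorescent cholera toxin B on postnatal day 5, before pruning. Read the opposite hemisphere on day 10, with its subcortical projections traced in another color.

To see why, let a clone contain N = I + T + U deep-layer neurons. Here I counts IT neurons, T counts traced ET neurons, and U counts the others. Subtraction gives N − T = I + U, which equals I only when U is zero. But small capsule injections mainly capture E13.5 births, leaving the non-callosal E12.5 cohort in U. Subtraction therefore invents early IT siblings, creating false mixed clones and potentially reversing birth order.

Immature IT axons broadly enter the callosum, whereas traced ET axons almost never do. The callosal count is thus approximately C = fI, where f is labeling completeness, and U drops out. Saturation and early injection raise f.

Divide clones with both C > 0 and T > 0 by all scored clones. Treat this as a minimum, because deep-layer completeness is uncertain. Report doubly negative cells separately and stain them for TLE4.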